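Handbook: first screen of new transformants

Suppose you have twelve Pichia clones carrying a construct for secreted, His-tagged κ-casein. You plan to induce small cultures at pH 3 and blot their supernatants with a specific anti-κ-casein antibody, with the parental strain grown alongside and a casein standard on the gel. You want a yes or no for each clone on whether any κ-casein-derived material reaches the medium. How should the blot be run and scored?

Run an ordinary Western blot and score presence or absence. Secreted κ-casein causes trouble when someone infers a complete chain from a high band or from nickel capture, since mannosylated fragments run slowly and tagless ones copurify. This screen asks only whether any κ-casein-derived material is in the medium. A fragment answers that as well as a whole chain does, so the planned antibody and controls are sufficient.

1. Grow and induce the clones and parental strain under the same conditions. Matching them makes the parental lane a fair measure of background from the host and medium.

2. Harvest at the same time, pellet the cells and take the supernatant without disturbing the pellet. This keeps cell-associated protein out of the samples.

3. Mix equal volumes with reducing sample buffer and heat them. If the acidic medium turns the dye yellow, first add a little Tris base until it is blue, so that the samples run properly.

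4. Load the clones, parental supernatant, casein standard and a ladder on one gel. Sharing a gel gives all samples the same transfer and detection conditions.

5. Transfer, block and probe with the anti-κ-casein antibody and its secondary at their usual dilutions. Keep the membrane whole, because specific signal at any position counts.

6. Image all lanes at one exposure and read the controls first. The standard shows that detection worked, and the parental lane shows which signals to disregard.

7. Score a clone as positive if it has a clear band or smear absent from the parental lane. High, low and multiple bands all qualify, because each represents material recognized by the specific antibody. Score the others as not detected.

8. Enter each positive as "κ-casein-derived material detected in medium," and make glycerol stocks of those clones so that they are ready for the next stage.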